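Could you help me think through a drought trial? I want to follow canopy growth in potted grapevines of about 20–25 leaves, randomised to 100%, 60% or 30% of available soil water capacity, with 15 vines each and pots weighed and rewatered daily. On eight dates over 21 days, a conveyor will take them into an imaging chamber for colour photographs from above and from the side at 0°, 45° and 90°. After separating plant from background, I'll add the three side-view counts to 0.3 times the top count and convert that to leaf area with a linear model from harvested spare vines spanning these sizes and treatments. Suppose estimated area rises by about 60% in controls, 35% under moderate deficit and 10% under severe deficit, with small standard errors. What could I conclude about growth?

Let's start with what the camera sees, which is projected area. As our controls grow, more leaves hide behind one another, so we would tend to undercount the largest canopies and understate the drought effect. With only 20–25 starting leaves, four views and calibration across the size range, that error should be modest.

Leaf angle matters more because it changes with treatment and needn't cancel against each vine's starting value. Thirsty leaves droop, losing area from above but often gaining it from the side. Our calibration includes stressed vines, although a pooled line could leave some treatment bias, which we can see in its residuals.

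Now let's size that up. If all vines really grew 60%, we would have to undercount the severe group by roughly 30% (1.10/1.60) and the moderate group by roughly 15%, relative to controls. Errors that large are unlikely with this calibration, though a few percent is plausible.

So we can conclude that water deficit reduced net canopy expansion over 21 days in a graded way, with leaf area gains about 40% smaller under moderate deficit and 80% smaller under severe deficit. We should read the severe group's 10% as little net expansion, since small posture changes could shift that figure.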